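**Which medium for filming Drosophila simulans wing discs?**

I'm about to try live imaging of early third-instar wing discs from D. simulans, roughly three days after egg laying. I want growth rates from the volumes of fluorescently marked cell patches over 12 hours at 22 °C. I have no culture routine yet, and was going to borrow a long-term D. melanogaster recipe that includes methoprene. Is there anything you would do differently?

**Best answer**

I'd build one comparison into your first sessions. In young D. melanogaster wing discs, experience at the bench points to better long-term culture with adenosine deaminase, and to no noticeable gain from methoprene. That hasn't been established for your species, but it is a good reason to check before adopting the recipe unchanged. Otherwise you could mistake a slowdown in culture for a trait of simulans.

Make one batch of medium without methoprene and divide it. Give one portion 8.3 ng/ml enzyme (Roche 10102105001), using 41.5 µl of a fresh 10 µg/ml dilution per 50 ml, and give the other vehicle. Split sibling discs between them on two days.

Calculate ln(V₂/V₁)/(t₂ − t₁) for every hour, and look particularly at hours 8–12. Keep the enzyme if those discs do better, and treat it as optional if both sets grow well. If both stall, inspect enzyme activity and dose, dissection damage, mounting, illumination and base medium. If you can't spare discs for the comparison, put the enzyme in.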